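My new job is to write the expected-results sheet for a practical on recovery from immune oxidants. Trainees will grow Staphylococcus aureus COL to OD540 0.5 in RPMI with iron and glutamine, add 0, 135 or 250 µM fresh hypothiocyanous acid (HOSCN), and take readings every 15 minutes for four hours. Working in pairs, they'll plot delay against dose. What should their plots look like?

My first instinct is to sketch long delays, since RPMI offers little reduced thiol to soak up an oxidant. But that would be forecasting a biological response from one line of a formulation. The rest of the formulation can also react with an additive, and it shapes the defences of whatever grows in it. Those influences needn't point the same way, so only measured growth can settle the outcome.

In this practical, every point on the plot depends on the oxidant being potent in that particular medium. If I overestimate it, the trainees will have no recovery to time, and will decide either that they pipetted badly or that HOSCN doesn't trouble staphylococci.

The known behaviour of COL goes against my instinct. In supplemented RPMI, even 250 µM causes no notable delay, so the plan as written should give a flat plot. It is in rich LB that these doses stall it. I can't offer the class a mechanism, because consumption by RPMI components and better tolerance by the cells are both still possibilities.

I'll move the practical to LB, keep the density at 0.5, and match all additions with buffer. The sheet will predict about 60 minutes of delay at 135 µM and 120 minutes at 250 µM, each followed by the normal growth rate. Before printing it, I'll rehearse the full four hours, giving the top dose from a single batch to both media and expecting only the LB culture to pause.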